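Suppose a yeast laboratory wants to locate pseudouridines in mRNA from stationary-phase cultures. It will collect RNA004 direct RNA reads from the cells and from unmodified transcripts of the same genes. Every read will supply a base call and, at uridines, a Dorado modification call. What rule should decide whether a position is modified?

Excess C fraction is roughly occupancy multiplied by the chance that pseudouridine is miscalled. At some synthetic sites on RNA004 that chance is tiny, so even full occupancy gives little mismatch, while Dorado still detects the modification. It follows that yeast sites should be called from Dorado's modified fraction minus the control's rate. Since labs report differing results, inspect both signals at known, heavily modified yeast sites. Two weak signals call for a synthetic standard, clear mismatch can serve as support, and strong Dorado calls alone mean dropping any mismatch cutoff.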